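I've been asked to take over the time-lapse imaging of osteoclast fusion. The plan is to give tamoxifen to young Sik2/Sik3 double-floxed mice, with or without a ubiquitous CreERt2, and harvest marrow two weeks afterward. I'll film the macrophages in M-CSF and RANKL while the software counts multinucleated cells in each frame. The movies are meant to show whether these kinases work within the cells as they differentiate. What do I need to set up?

The genes will be gone two weeks before these cells leave the mouse. Such macrophages make more osteoclasts, yet Sik2/3 deletion in cultured macrophages doesn't detectably alter differentiation. Filming the increase won't tell me where it originates.

I need undosed mice of both genotypes too. I'll grow their macrophages, apply 4-hydroxytamoxifen or vehicle, confirm deletion and film them alongside. I'll call a change intrinsic only if both routes show it against their treated Cre-negative controls. Until that comparison is done, my legend will claim only altered osteoclast-forming capacity.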